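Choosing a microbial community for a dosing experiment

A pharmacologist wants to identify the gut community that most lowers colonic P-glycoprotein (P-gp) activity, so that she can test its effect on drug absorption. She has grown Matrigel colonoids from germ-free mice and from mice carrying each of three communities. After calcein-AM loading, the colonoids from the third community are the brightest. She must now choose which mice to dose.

These images cannot rank the communities. Esterases make calcein fluorescent, and colonization can strongly induce carboxylesterases alongside P-gp, so brightness and pumping may rise together. Apical-in colonoids also retain exported dye in their lumens. Even the direction of the P-gp difference is therefore unknown.

Before choosing, grow intact monolayers on inserts and measure digoxin permeability both ways, with and without tariquidar. Divide basolateral-to-apical by apical-to-basolateral permeability, and rank communities by the inhibitor-sensitive part of that ratio. The esterase explanation remains unproven, so also compare lysate hydrolysis rates.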